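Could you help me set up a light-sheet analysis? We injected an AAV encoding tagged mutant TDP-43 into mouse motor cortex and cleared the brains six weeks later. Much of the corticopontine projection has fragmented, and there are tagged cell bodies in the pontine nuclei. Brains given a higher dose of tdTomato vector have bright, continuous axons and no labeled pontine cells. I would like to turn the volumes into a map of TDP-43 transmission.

Your map may show where the vector went. AAV particles can travel down axons, and if they escape as terminals disintegrate, pontine neurons could take them up and make TDP-43 themselves. That is a leading explanation here and could cover every cell you see. The tdTomato axons never broke down, so those brains give no reason to prefer protein transmission, whatever their dose.

Clear a new set given tdTomato vector mixed with the damaging TDP-43 dose. Compare it with tdTomato alone, matching total particles, capsid, promoter and time after injection. Include a TDP-43 dose that spares the projection.

If red pontine cell bodies appear only with degeneration, treat the spread as nonspecific. If TDP-43 appears there alone despite degeneration and sensitive tdTomato detection, protein transfer gains support.

Evidence for vector escape is indirect, and reporter protein might also leak. Keep some brains uncleared to check for transgene RNA by in situ hybridization and for vector genomes in isolated pontine cells. Meanwhile, label the map as protein present after degeneration, with its route unresolved.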